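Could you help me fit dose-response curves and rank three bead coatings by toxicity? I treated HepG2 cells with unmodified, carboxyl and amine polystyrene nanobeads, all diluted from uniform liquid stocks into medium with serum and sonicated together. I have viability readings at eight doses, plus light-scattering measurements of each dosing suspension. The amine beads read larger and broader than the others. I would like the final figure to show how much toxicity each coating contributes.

First remake the amine suspension, vortex half, sonicate half, and size both immediately against blank medium. Sonication can clump aminated beads while sparing the other coatings, changing the delivered dose and confounding your ranking. Vortexed beads can remain mostly single even with almost no zeta potential.

If only sonication broadens the distribution, repeat the exposures using freshly vortexed amine beads, with every coating near its expected size and a polydispersity index around 0.2 or below. If both halves clump, investigate medium, concentration and stock. Recheck sizes at the endpoint, then fit your curves.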